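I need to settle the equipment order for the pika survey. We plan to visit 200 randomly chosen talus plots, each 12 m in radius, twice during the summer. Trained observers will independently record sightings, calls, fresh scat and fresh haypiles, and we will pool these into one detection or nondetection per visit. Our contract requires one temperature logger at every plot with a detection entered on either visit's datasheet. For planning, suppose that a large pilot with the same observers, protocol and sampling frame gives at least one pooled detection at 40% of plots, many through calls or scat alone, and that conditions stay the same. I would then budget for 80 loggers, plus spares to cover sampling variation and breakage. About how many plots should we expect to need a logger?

The contract ties a logger to a recorded detection on either visit, and that is the same event your pilot counted. With the same observers, two-visit protocol, sampling frame and conditions, its 40% applies directly to your 200 plots, giving an expected 80.

Pikas will probably be missed at some occupied plots, which would matter if you were estimating occupancy. Those plots don't require loggers, though, so there is no reason to adjust upward. Likewise, a call might come from beyond the 12 m boundary, or old scat might be judged fresh. Once entered on the datasheet, either still triggers a logger, and the pilot's rate already includes such entries. The many detections based on calls or scat alone therefore give you no reason to adjust downward.

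The second visit needs no extra allowance either. The 40% already describes plots with at least one detection, and a plot that is positive twice still gets only one logger. You also don't have to assume that the visits or the different signs are independent. If a haypile seen in the first visit tends to be seen again in the second, that overlap was present in the pilot too.

What remains is chance in which plots you draw. For 200 random plots with a 40% probability each, the standard deviation is about seven plots, so the total should fall between roughly 66 and 94 about nineteen times in twenty. Uncertainty in the pilot's estimate widens that somewhat, but a large pilot should keep the addition modest. Ordering exactly 80 would leave you short nearly half the time, which is what your planned spares are for. About a dozen extra would cover sampling variation in roughly 95% of surveys, before breakage.

I am confident in your reasoning under the conditions you describe. Expect about 80 plots to need a logger, and go ahead with the order for 80 plus spares.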